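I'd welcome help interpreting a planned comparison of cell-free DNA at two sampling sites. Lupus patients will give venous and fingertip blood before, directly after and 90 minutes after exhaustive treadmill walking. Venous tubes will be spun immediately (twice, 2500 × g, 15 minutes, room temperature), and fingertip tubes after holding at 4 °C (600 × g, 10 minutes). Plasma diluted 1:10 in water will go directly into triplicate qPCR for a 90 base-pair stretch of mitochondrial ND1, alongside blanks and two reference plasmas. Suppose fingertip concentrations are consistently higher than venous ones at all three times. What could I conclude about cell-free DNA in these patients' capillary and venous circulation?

It would look as though capillary blood carries more cell-free mitochondrial DNA, but sampling site is completely confounded with processing. Two spins at 2500 × g remove nearly all platelets, whereas one at 600 × g leaves many. Platelets contain mitochondrial DNA, which PCR heating releases, and they can outweigh the truly cell-free signal many times over. That alone could raise fingertip values at all three times.

You therefore could not infer a difference in the circulation. Give both sample types the same holding conditions and double spin, and check residual platelet counts. Splitting venous blood between your two current protocols would show how much of the gap processing creates.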